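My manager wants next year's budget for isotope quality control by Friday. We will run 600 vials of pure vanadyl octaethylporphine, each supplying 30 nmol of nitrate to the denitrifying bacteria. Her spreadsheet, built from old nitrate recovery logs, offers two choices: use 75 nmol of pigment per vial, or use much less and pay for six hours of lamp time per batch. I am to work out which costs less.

Those recovery figures arise when a dried pigment is heated with an oxidant and the resulting nitrate is divided by the nitrogen supplied. They therefore describe a particular reagent as much as the pigment. Persulfate generates acid on heating, enough at 0.05 M to neutralize roughly 0.1 M hydroxide, and a shortage of base probably explains poor recoveries. I should find out what recipe lies behind our logs.

Both spreadsheet choices overlook a cheaper one. In 0.5 M NaOH, 0.05 M potassium persulfate releases practically all of this standard's nitrogen as nitrate with no irradiation. I will cost 1 mL of that per dried aliquot, plus a 55-minute autoclave cycle at 120°C.

Each vial then needs 30/4 = 7.5 nmol of pigment, making 4.5 µmol for the year instead of 45 µmol. The 600 mL of reagent takes 8.1 g of recrystallized persulfate and 12 g of NaOH.

Because the evidence is slim, I will fund an initial check of yield and δ15N with and without exposure. Lamp time for field samples remains in the budget.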